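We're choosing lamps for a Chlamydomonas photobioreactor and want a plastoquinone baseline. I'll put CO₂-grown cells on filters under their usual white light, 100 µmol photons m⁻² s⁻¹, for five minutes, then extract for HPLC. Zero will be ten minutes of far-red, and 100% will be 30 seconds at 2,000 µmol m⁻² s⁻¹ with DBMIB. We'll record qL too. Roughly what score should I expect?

Your sample gets a twentieth of the reference's intensity, but for ten times as long, and the duration matters. An intense burst can exhaust what is close at hand without touching what is held in reserve. A mild treatment that continues while the two mix can end up changing more of the whole.

In your cells the burst reduces the rapidly accessible plastoquinone, and over five minutes stored plastoquinone probably exchanges with it. The extract contains both, so the score can run far higher than you'd guess. You could end up rejecting a perfectly good lamp as excessive.

The exact value depends on the strain, but be ready for something around 160%. Far-red leaves about a fifth of the total reduced, the bright reference about half, and five minutes of growth light can give two-thirds. DBMIB doesn't turn that reference into an upper limit. Nor can qL arbitrate, since it can stay near 1 throughout.

Make your baseline the reduced fraction of total plastoquinone, found by dividing the plastoquinol signal by that of an aliquot given 5 mM NaBH₄. Compare lamps at equal exposure times, list both references, and add the score afterward as an index, unclipped.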